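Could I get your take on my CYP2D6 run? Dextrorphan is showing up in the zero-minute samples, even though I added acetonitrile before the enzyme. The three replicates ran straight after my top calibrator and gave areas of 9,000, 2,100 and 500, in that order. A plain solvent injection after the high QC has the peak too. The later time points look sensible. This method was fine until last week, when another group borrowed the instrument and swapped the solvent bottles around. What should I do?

This is almost certainly autosampler carryover, probably from the wrong needle wash after the bottle swap. The roughly fourfold drop per injection and the peak in plain solvent both fit.

1. Trace the wash and mobile phase lines to their bottles, and check that needle washing is still enabled.
2. Make your original wash fresh and prime thoroughly. If it's too weak, try equal parts water, acetonitrile, methanol and isopropanol with 0.1% formic acid.
3. Inject a blank, the top calibrator and three blanks. The first blank afterward should be below 20% of your lowest calibrator's response.
4. If carryover persists, clean or replace the needle seat, then the rotor seal.

Once it passes, reinject the batch, since early time points may also be inflated. Run low to high, with blanks after high standards.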